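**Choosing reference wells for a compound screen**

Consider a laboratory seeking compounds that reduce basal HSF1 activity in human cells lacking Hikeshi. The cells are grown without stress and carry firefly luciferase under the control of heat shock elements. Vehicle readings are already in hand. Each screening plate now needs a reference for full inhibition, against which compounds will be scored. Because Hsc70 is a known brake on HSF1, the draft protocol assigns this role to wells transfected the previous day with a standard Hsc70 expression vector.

The deleted gene encodes the carrier that takes Hsc70 into the nucleus, where most HSF1 resides. Making more cargo does not replace the carrier. The surplus collects in the cytoplasm with firefly luciferase, an unstable enzyme that depends on chaperones. To a first approximation:

Light ∝ rate of luciferase synthesis × lifetime of active luciferase.

Cytoplasmic Hsc70 may extend the second term without reducing the first. The proposed reference is therefore likely to read above vehicle, which would reverse the sign of every inhibition score.

The remedy is to use Hsc70 fused to a classical nuclear localization signal, which enters through importin-α/β. Validate this reference as follows.

1. Titrate the nuclear construct and look for strong, dose-dependent suppression. Re-express Hikeshi in other wells as a separate rescue.
2. Run matching doses of untargeted and export-tagged Hsc70, and locate each protein by microscopy.
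3. Express cytoplasmic or nuclear luciferase from a constitutive promoter, with and without extra chaperone. After two hours in 25 μg/ml cycloheximide, calculate retention as treated signal divided by untreated signal.
4. For every dose, divide the reporter reading by that of the identical luciferase expressed constitutively in parallel wells. Renilla is not an equivalent control, since its chaperone requirements may differ.
5. Measure well-expressed targets such as HSPA1A, DNAJB1 and HSPH1 by qPCR, and verify that HSF1 knockdown lowers them.

Adopt a dose at which light and transcripts both decline. A gain in light and retention with steady transcripts indicates stabilization, while a gain in transcripts raises the possibility of true activation.

The increase with untargeted Hsc70 is documented only for next-day firefly readings with GFP fusions in a single knockout cell type, and its mechanism is unproven. Measure its size on a pilot plate, and do not presume it applies to heated cells, intact import or other enzymes.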